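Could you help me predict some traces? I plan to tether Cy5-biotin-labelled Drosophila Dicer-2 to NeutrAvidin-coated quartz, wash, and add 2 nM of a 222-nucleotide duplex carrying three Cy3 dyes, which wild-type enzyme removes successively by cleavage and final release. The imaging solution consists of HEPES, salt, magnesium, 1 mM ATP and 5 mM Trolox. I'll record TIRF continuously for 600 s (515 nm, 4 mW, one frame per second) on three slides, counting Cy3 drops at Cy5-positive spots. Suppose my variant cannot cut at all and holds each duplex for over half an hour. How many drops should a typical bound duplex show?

What does a Cy3 drop actually tell me? Only that one dye has stopped emitting at that spot. It could have left on a cleaved fragment, left with the whole duplex, or gone dark while still attached. With no cutting and a dwell time over half an hour, departure is a minor contributor, and it would remove all remaining dyes in one step. So I need to know whether the dyes survive 600 s of illumination.

The buffer contains Trolox, which quenches triplet states and suppresses blinking, but nothing that removes dissolved oxygen. In air-saturated solution, at intensities suitable for single molecules, I'd roughly expect Cy3 to last seconds to tens of seconds, perhaps a couple of minutes. The exact figure depends on the area over which the 4 mW is spread. Recording one frame per second doesn't spare the dyes, because the laser stays on.

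How durable would they have to be for this not to matter? For most duplexes to keep all three dyes through the movie, each would need a mean lifetime above about 45 minutes, which is implausible here. Even with a generous 200 s lifetime, each dye has a 95% chance of bleaching, and about 86% of duplexes present from the start would lose all three. They would bleach independently, giving a staircase much like successive cleavage and release. Requiring a Cy5 spot doesn't help, since the duplex really is bound to the enzyme.

I therefore expect a typical fully labelled duplex to show three drops, all from photobleaching, with fewer for late arrivals or unresolved steps. To separate the variant from wild type, I'd add an RNase-free oxygen scavenger such as protocatechuic acid with its dioxygenase, reduce or shutter the excitation, and measure bleaching on directly tethered duplex without enzyme. Bleaching steps should slow as the light dose falls, whereas cleavage should keep its timing.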